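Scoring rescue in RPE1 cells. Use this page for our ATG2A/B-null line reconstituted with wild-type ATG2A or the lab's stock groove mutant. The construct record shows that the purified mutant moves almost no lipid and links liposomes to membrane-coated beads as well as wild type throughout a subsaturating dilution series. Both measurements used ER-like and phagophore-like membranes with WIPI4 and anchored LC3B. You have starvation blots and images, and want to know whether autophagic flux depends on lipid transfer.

Score the rescue as usual, and read a failure to rescue as support for a lipid-transfer requirement. That reading is unsafe when a mutant's tethering is weak or unmeasured, because losing hold of the second membrane could also block autophagy. Here the record shows that this very mutant joins membranes normally under relevant conditions, at concentrations where a defect would be visible. No further tethering work is needed.

1. Confirm that the construct in the cells carries the substitutions listed in the record. The biochemical evidence applies to that protein only.
2. Compare mutant and wild-type abundance on the same blot, with a loading control. Too little protein could prevent rescue regardless of its activity.
3. Check that both proteins reach WIPI2-positive sites during starvation, using identical imaging settings. This excludes a simple targeting failure.
4. Quantify LC3-II in starved cells with and without bafilomycin A1. Normalise to loading and subtract the untreated value from the treated one. A single LC3-II level cannot distinguish active autophagy from a stalled pathway.
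5. Compare that difference across parental, empty-vector, wild-type and mutant cells. Empty vector defines the baseline, and wild type must restore flux for the mutant result to be informative.
6. Check p62 turnover and repeat on independent days. A second readout and biological replicates guard against blot artefacts and variation between cultures.
7. State the conclusion directly. If only wild type rescues, write: "A mutant that tethers membranes normally but is deficient in lipid transfer failed to restore flux despite normal expression and localisation, supporting a requirement for ATG2A-mediated lipid transfer." Include the recorded biochemical data so that readers can see the basis for the claim. Leave out any caveat about tethering, since that alternative has already been tested.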